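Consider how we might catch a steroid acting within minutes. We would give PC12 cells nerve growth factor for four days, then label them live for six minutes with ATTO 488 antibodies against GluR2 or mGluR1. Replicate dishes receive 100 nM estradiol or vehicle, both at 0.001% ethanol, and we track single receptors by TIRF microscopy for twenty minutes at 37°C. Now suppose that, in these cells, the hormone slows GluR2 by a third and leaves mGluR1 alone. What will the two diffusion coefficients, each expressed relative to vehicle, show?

TIRF illuminates only the first hundred nanometres or so above the coverslip, letting us follow labelled receptors in the lower membrane as individual spots. For free diffusion in a plane, mean squared displacement grows as 4Dt, so its initial slope gives us the diffusion coefficient, D. Dividing the estradiol value by the vehicle value then isolates the hormone's effect on each receptor.

We might wonder about the ethanol, since alcohol can disturb membranes and signalling. But 0.001% by volume is only about 0.17 mM, roughly a hundredth or less of the concentrations usually needed for such effects. Both sets of dishes also receive the same amount, so the solvent gives us no reason to adjust the comparison.

We will therefore find a relative diffusion coefficient of about 0.67 for GluR2 and about 1.0 for mGluR1, within experimental scatter. The displacement plot for GluR2 will rise at two-thirds of its vehicle slope, while the two mGluR1 plots will overlap, showing a selective slowing within twenty minutes of adding the hormone.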